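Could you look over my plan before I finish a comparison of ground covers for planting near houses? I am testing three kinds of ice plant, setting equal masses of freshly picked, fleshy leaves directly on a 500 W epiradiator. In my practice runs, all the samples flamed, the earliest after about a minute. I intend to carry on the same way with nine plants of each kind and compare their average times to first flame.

Carry on with the leaves on the disc. Direct contact spoils a comparison when fine fuels, such as grass blades, ignite as soon as they are placed, and those need a raised mesh to slow the heating. Your fleshy leaves take a minute or more, so placement is a negligible part of the delay and differences have room to show. Keep the sample mass constant, let the disc regain its temperature between runs, and randomise the order. Time each sample from contact to first flame, then compare the means using plants as replicates.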